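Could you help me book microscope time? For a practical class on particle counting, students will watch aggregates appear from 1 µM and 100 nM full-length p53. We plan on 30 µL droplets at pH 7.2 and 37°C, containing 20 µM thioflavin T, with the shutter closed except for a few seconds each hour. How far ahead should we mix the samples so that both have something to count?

Bleaching is the first worry with most time courses, but your samples will spend almost all their time in darkness.

The timetable depends more on having an indicator in the mixture from the start, since whatever associates with a changing structure can influence how it changes. Yeast researchers meet this when a tagged piece of the protein Sup35, added just to trace aggregates, cancels a mutation's effect on their size, possibly by attracting chaperones.

Your indicator, thioflavin T, inhibits dilute p53 aggregation at only 10 µM, perhaps by binding early assemblies. At 20 µM, a reasonable booking could leave students with sparse fields.

Settle on the least dye that shows particles before fixing times. Start at 1 µM, which causes no significant inhibition and suffices for both samples. Pilot it for up to 72 hours beside 100 nM protein grown without dye, staining equally at the end. If the counts agree, schedule from that pilot, provisionally allowing an hour for the concentrated sample and overnight for the dilute one.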